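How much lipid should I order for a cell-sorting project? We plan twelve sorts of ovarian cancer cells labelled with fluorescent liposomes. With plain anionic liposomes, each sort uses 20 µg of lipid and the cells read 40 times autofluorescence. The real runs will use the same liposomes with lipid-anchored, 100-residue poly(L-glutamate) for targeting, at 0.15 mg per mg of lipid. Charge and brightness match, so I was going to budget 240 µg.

Budget about 2.4 mg, plus pilot material. Your plain liposomes already bind cells, and densely end-anchored poly(L-glutamate) can cut that association roughly tenfold despite similar charge, probably by forming a hydrated brush.

With relative association r = 0.1, expect 1 + 0.1 × (40 − 1), or about 5 times background. Below saturation, recovering your signal takes about 1/r times the dose, or 200 µg per sort.

That estimate rests on one ovarian line, and recovery by dosing is an extrapolation. Before ordering, run plain liposomes at your usual dose beside grafted ones at 1, 3, 10 and 20 times that dose. Subtract autofluorescence, correct for brightness, and divide grafted signal per dose by the plain value in the linear range to get r. Interpolate your sorting dose, checking viability and wash background.

If the signal levels off too low, use plain particles or adsorb the polymer over poly(L-arginine), which can give about ten times the plain association. Test any substitute polymer afresh, since anchored hyaluronan can actually increase uptake in CD44-rich liver cancer cells.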